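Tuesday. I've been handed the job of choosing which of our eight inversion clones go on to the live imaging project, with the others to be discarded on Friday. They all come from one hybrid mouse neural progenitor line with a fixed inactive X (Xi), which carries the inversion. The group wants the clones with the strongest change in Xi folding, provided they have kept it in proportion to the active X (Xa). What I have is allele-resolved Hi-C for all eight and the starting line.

We are selecting for altered Xi folding, which may itself distort a Hi-C copy estimate. Cis pairs overcount the Xi, and refolded clones can look as though about a fifth of their cells have a spare one. The starting line may be less biased, so dividing by it won't protect me. I could throw away our best clones.

I'll judge dosage from trans pairs alone, deduplicated, with both ends at mapping quality 30 or better and no X-to-X pairs. Each end gets its allele from its own SNPs. After dropping visibly skewed autosomes, I'll divide Xi ends over Xa ends by the corresponding parental ratio of the summed autosomes. Clones stay eligible if they sit as close to 1 as their similarly scaled autosomes do. Then I'll rank them on folding.

I'll also run all pairs and cis pairs, treating an excess seen only there as a likely artifact.

I can't assume trans counts are immune to compaction or will catch slight mosaicism. I'll ask to keep frozen vials until X-paint FISH confirms the shortlist.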